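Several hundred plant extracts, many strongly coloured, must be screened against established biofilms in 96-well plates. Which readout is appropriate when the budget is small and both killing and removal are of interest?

Use a regrowth assay for killing and crystal violet on a duplicate plate for removal. Both are cheap, and regrowth largely avoids colour interference because the extract is gone before you read.

Grow biofilms for 24 hours, rinse, and treat for 24 hours at one concentration, say 500 µg/mL with no more than 1% DMSO. Wash three times. Add fresh broth to one plate and follow OD600, hourly if possible. A longer delay to a fixed OD suggests fewer survivors, which you can calibrate against CFU. Avoid a single overnight reading, because survivors catch up.

Stain the duplicate with 0.1% crystal violet for 15 minutes, rinse, dissolve in 30% acetic acid, and read at 590 nm. Include vehicle, bleach and pretreatment controls, plus cell-free wells for each extract, since tannins and pigments can stick to plastic.

Delayed regrowth with unchanged staining suggests killing, while staining below the pretreatment level indicates removal. Confirm hits with a dose series and colony counts, as retained extract can also delay growth.

Resazurin after washing is quicker if repeated readings are impractical, but some extracts reduce it or quench its fluorescence. Peg lids cost more but help when extracts precipitate.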